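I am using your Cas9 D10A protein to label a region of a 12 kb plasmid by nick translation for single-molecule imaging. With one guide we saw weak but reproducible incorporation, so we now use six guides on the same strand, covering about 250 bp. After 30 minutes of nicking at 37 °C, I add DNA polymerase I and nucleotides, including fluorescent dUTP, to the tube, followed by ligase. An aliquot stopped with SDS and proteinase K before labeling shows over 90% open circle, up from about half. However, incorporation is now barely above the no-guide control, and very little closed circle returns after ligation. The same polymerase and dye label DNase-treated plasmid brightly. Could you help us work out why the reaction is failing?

Most likely, Cas9 is still bound to the nicks and blocking both polymerase and ligase. It releases DNA very slowly after cutting, and six complexes in 250 bp leave little room for nick translation. Your gel aliquot looks good because SDS and proteinase K remove the protein.

Treat the whole nicking reaction the same way, using 0.2% SDS and 0.2 mg/mL proteinase K for 30 minutes at 37 °C. Then extract with phenol/chloroform and ethanol precipitate, since carryover would inactivate the labeling enzymes. Avoid heat inactivation, which could melt out the short stretches between nicks. Label at 15 °C, trying 10, 20 and 40 minutes and choosing the shortest that is bright enough, because longer reactions spread label beyond your region. Then ligate with fresh ATP.

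To confirm the cause, label purified and unpurified halves of one reaction alongside a purified no-guide control. Both incorporation and closed circle should recover. A restriction digest scanned for dye before staining will show whether the label is localized.

If labeling stays weak, try ligase alone on the purified DNA. Closure means the nicks are sound, so lower the proportion of fluorescent dUTP. Failure suggests gaps or lingering guide RNA, so treat with RNases H and A and repurify, or fall back to three more widely spaced guides.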